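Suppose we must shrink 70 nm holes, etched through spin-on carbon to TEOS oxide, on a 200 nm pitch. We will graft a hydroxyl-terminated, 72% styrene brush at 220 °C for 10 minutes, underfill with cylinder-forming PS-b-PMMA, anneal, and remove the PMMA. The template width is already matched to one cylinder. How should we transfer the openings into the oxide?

Double cylinders are the usual fear, but the matched width takes care of them. Notice instead that one treatment is being asked to control two materials. They may end up preferring different blocks, and a floor that attracts the core block can collect its own layer of it, with the attached partner blocks piled above.

Here the walls are carbon and the floor is oxide. An etch that assumes only brush lies beneath the opening could underestimate the polymer tenfold and leave contacts closed.

This brush can make carbon PS-wetting yet leave TEOS PMMA-wetting, possibly because it grafts sparsely there. The cylinder then ends on a PS plug tens of nanometres thick. Measure it by cross-sectional TEM after PMMA removal. Divide the thickness by the in-hole rate of a directional oxygen plasma, add overetch, and confirm that enough mask will survive. Run that plasma before the fluorocarbon etch, then strip the mask and check the oxide holes for opening and diameter.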